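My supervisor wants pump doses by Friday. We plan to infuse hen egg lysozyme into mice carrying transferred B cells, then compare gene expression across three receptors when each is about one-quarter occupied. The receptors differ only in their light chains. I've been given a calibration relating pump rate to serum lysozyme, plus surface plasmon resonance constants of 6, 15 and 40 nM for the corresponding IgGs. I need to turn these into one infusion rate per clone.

I could solve C/(C + KD) = 0.25 and target a serum concentration of KD/3. But those constants describe soluble IgG. As receptors, the clones might not even fall in that order, despite monomeric lysozyme and equal expression. I could then mistake unequal loading for a difference in gene regulation. The doses have to come from binding curves on B cells.

I'll put each light chain into IL-7-cultured marrow from our RAG-deficient, heavy-chain transgenic donors, with a nonbinding receptor alongside. An anti-immunoglobulin Fab will let me select the same thin slice of expression without crosslinking anything.

Next comes singly biotinylated lysozyme, titrated from below our likely serum levels up to saturation. I should include mouse lysozyme in case the host's protein occupies any receptor. Then I'll repeat with unlabeled antigen and a noncompeting detector, doing fast washes against a timer. Subtracting background and dividing by the corrected plateau gives me the curve I need. Its 0.25 point is my provisional serum target, which the calibration converts to a pump rate.

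That readout includes retention, so I also want off-rates. I'll load labeled lysozyme, flood with unlabeled protein, fit signal = background + amplitude × exp(−koff × t), and take 0.693/koff as the half-life. Low-dose occupancy, backed by half-life, will settle the order wherever the IgG numbers disagree.

For a functional check, I'll preload at low nanomolar levels, crosslink the biotin with avidin, and watch calcium beside an anti-IgM control. Signaling at huge soluble doses wouldn't tell me which receptor captures best.

Finally, I'll pilot the transfer in our actual recipient strain and stain spleen and draining nodes for bound lysozyme after about a week.

The original constants may prove adequate. The concern rests on scant insulin evidence, and I can't assume membranes always tighten binding. On Friday I'll deliver this schedule, with doses to follow the titrations.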